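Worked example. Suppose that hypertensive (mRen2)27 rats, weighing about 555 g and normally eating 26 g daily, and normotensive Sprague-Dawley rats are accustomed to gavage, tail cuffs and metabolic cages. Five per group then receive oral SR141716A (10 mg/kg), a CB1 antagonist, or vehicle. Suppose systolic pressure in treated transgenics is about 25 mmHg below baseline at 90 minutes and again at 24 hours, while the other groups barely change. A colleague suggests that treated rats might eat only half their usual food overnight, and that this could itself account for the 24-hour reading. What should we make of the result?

Your colleague's premise is reasonable, since SR141716A suppresses appetite and eating less can reduce sympathetic tone and sodium intake. But the shortfall would be about 13 g for one night in a 555 g rat with ample reserves. I would roughly expect that to lower pressure by a few mmHg, whereas a 25 mmHg fall generally takes more severe or prolonged restriction. The whole fall was also present at 90 minutes, before any meaningful deficit could develop. For feeding to explain the later reading, the initial effect would have to vanish and be replaced by an equally large dietary one, although this lipophilic drug can plausibly act for a day.

Tail cuffs rely on a calm rat with a well-perfused tail, which should hold for these habituated animals. The steady readings in vehicle-treated transgenics and drug-treated Sprague-Dawleys also argue against a handling or tail-flow artefact.

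I would take the result as it stands: SR141716A lowers systolic pressure by about 25 mmHg in these hypertensive rats, with an effect still evident at 24 hours and little change in normotensive animals. Reduced eating might contribute slightly, but is unlikely to account for it. Pair-feeding is needed only if you want to measure that small share.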